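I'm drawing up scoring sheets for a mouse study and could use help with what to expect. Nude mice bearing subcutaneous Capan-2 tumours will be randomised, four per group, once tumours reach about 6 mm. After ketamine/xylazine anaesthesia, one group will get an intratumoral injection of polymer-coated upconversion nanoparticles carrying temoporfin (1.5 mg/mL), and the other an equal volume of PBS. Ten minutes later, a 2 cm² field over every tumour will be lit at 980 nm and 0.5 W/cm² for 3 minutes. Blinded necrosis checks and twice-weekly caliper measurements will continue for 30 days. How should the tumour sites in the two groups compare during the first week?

The particles convert 980 nm light into visible emission that excites temoporfin, generating singlet oxygen. Direct injection places them in the tumour, so ten minutes is enough, although damage may be patchy where they spread poorly.

Water also absorbs at 980 nm, so could the laser burn both groups? You are delivering 90 J/cm². With absorption of roughly 0.5 per cm, that suggests warming on the order of 10 °C, limited by conduction and blood flow. Anaesthetised mouse skin starts in the low 30s, so it should reach only about the low 40s, and briefly. Necrosis within three minutes generally needs around 50 °C, making burns unlikely.

Include swelling, discoloration, scab area and ulceration on your sheets, since early oedema can inflate caliper readings. Expect the nanoparticle sites to swell and darken within about one to three days, then form a necrotic scab, with tumour growth stalled or reduced and possibly a surviving rim. PBS sites should remain intact and keep growing slowly, showing at most a needle mark and transient redness.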